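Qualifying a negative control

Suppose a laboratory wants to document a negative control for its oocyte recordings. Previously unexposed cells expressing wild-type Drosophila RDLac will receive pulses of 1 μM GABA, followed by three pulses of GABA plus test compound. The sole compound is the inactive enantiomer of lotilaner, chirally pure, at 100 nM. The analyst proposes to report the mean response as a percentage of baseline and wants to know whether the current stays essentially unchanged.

Use the mean as proposed, with the usual check that the recordings are stable. Pooling pulses misleads when a compound moves successive responses in opposite directions. Active lotilaner does this when 100 nM first reaches these receptors along with 1 μM GABA: the opening peak grows by some 30% on average, and the following one drops about as far below control. Here the cells receive only the inactive enantiomer, which produces no comparable overshoot, so there is no such rise for an average to conceal.

Clamp each oocyte at −80 mV. Apply 1 μM GABA for 30 seconds, five times, at one-minute intervals. This low concentration limits desensitization. Continue only if the final responses are consistent and well clear of the noise, since a drifting baseline could be mistaken for a weak drug effect.

Next, give the three pulses containing 100 nM enantiomer on the same schedule. Keep the solvent concentration and flow rate the same as during the baseline, so that the compound is the only thing that changes.

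Measure each peak from the holding current just before it. For each cell, calculate:

Response (%) = 100 × (mean of the three test peaks) / (fifth baseline peak)

Do the same for the current at 30 seconds. Repeat in about ten oocytes, then report the mean and spread, counting each oocyte as one observation.

A suitable control averages within about 10% of baseline. A slight decline need not mean that the enantiomer itself blocks the channel, since repeated GABA pulses may desensitize the receptors a little. A larger loss calls for a look at recording stability and at possible contamination of the stock or tubing.

If the average lies between roughly 90% and 110%, report that single figure and accept the material as the negative control under these conditions.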